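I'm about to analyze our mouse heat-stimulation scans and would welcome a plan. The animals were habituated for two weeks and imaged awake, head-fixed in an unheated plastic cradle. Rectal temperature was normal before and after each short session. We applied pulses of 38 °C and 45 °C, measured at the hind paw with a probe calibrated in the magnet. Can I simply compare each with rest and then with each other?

Your mice were awake on an unheated cradle, so they supplied their own warmth. Hidden belly heating arises when a floor maintains an anesthetized animal's core temperature through a small contact, which can reach 44–47 °C. You have no such heat source, so go ahead.

Model both pulse types using their measured time courses, include motion regressors and censor frames with large movements. Estimate each response against rest, then the 45 °C minus 38 °C contrast for each mouse. Test those estimates across animals, correcting for multiple comparisons.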